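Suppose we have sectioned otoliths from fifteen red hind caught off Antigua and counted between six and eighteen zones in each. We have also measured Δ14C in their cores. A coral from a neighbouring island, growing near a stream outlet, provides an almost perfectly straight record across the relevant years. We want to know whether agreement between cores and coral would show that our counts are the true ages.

A core preserves its nursery's radiocarbon at formation time t. After about 1980, local fish therefore record F = a − bt, with b positive.

A parallel coral records C = a + d − bt, where d is its offset. Matching the core to it gives the date t + d/b, so estimated minus true age equals −d/b. Taking d = 5‰ and b = 2.5‰ annually, matching counts are two years short.

Straightness reveals nothing about d, and the stream cannot establish its sign. Hence measure F independently in dated edges of archived local otoliths, obtain d = C − F, and test counts against F.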